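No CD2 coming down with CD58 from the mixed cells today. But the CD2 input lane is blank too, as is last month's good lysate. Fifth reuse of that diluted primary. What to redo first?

Redo the CD2 probing with freshly diluted primary, on the same membrane. With last month's good lysate blank too, detection has failed, most likely because the reused antibody is spent. The pulldown can't be judged yet.

Wash in TBST, reblock for 30 minutes and incubate overnight at 4°C at the usual dilution. There's no need to strip. Use fresh secondary and substrate too, and watch the old lysate lane.

If that stays blank, check these in order:

- The secondary or substrate may have failed. A good CD58 blot with the same reagents clears them. Otherwise, check the species, make sure there's no azide with the HRP, and spot some diluted secondary on a scrap of membrane to test it with ECL.
- Transfer may have been poor. Look at the ladder and any Ponceau image, and rerun leftover samples if it was.
- The antibody stock may be bad. Try another aliquot or CD2 antibody against fresh Jurkat lysate, checking whether it needs non-reducing conditions.

If CD2 returns in the inputs but not the pulldown, confirm that CD58 was captured. The interaction is weak and dissociates quickly, so next time try crosslinking the mixed cells with 1 to 2 mM DTSSP in PBS for 30 minutes, quenching with Tris before lysis.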